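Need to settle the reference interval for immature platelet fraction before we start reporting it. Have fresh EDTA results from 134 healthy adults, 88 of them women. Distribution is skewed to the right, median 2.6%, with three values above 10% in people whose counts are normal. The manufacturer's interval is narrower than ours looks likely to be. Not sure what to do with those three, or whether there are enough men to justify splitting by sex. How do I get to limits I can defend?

I'd use one combined nonparametric interval, following CLSI EP28, and keep the three high values unless there is an independent reason to exclude them. My 134 results exceed the recommended 120, and the method copes with skew.

1. I'll investigate the three first, checking flags, scattergrams, MPV and films for clumps, giant platelets or interference, and redrawing if possible. Recent illness, blood loss or evidence of an inherited large-platelet condition could justify exclusion, using the same criteria for everyone. A normal count alone doesn't settle it.

2. Next I'll screen for outliers with Tukey's fences after log or Box-Cox transformation, since screening raw values would flag the natural right tail. I'll fix the rule beforehand, apply it once and document any exclusions.

3. With 134 results, the 2.5th and 97.5th percentiles fall at ranks 3.4 and 131.6. The upper limit therefore lies between my fourth and third highest values, so those three directly affect it. I'll calculate it with and without them, with bootstrap 90% confidence intervals, and cross-check using a parametric estimate on transformed data. If the difference would change clinical interpretation, I need more donors.

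4. The 46 men are enough to look for a large sex difference, but well short of the 120 per group recommended for separate nonparametric limits. I'll compare the distributions and apply the Harris-Boyd test to transformed values. If there is a clinically meaningful difference, I can use the robust method for provisional separate limits while recruiting another 74 men and 32 women.

5. Being wider than the manufacturer's interval doesn't make mine wrong, because IPF depends on the analyzer generation and population. I'll check that theirs came from the same model, review my QC and compare with published intervals for my instrument.

For sign-off, I'll record the selection criteria, sample age, exclusions and both calculations. If the upper limit remains unstable, I'll label it provisional and recruit more men first, which helps with both questions.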